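Someone studying cell fusion would reasonably expect the schedule for an intact receptor to serve for a trimmed one, repaired with a soluble peptide. It actually understates the repair, probably because the trimmed receptor engages slowly. A preincubation with peptide, at a temperature chosen for that receptor, reveals much more fusion.

A similar expectation leads people to test unfamiliar RNA polymerases in the alkaline mixture that suits their familiar relative, T7. Some prefer mildly acidic conditions and appear unproductive until the pH is lowered. In each field, conditions tailored to a reference make a difference in requirements look like a lack of ability.

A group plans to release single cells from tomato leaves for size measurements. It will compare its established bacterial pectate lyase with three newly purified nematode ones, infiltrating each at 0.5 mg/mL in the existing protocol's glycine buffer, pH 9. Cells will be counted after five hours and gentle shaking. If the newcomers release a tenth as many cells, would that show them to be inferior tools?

The protocol was built around one contestant, and rivals with other needs will fall short of their capacity under it. The bacterial lyase occupies the position of the intact receptor or T7, and glycine buffer is the inherited condition. An acid-preferring newcomer would free few cells and be shelved. As with the polymerases, the adjustment needed is chemical, and copying the receptor's preincubation would not address it.

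The counts would establish inferiority only in that buffer, because pH can govern whether these enzymes break down leaf tissue. The group should first follow each enzyme's cleavage of 0.2% polygalacturonate at 235 nm, with 0.1 mM calcium chloride, across pH 3.8 to 10. Each should then be dialyzed into its optimal buffer and infiltrated at equal protein and calcium, beside its final dialysate. If a dialysate itself injures cells, weaken that buffer or moderate its pH before comparing yields.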